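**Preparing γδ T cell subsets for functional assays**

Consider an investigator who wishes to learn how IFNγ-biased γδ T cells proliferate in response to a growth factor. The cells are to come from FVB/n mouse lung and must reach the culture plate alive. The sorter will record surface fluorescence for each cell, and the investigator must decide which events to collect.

Such data come from antibodies to surface proxies, because staining intracellular cytokines kills cells. The proxy NK1.1 is strain dependent. It favors CD27⁺, IFNγ-biased cells in C57BL/6J and CD27⁻, IL-17-biased cells in FVB/n, where it would probably enrich the unintended subset.

Begin by costaining stimulated pilot cells for both markers, IFNγ and IL-17A. A suitable marker selects proportionally more IFNγ producers and fewer IL-17A producers than the parent γδ gate. CD27 is the first alternative, though its sorting purity and recovery in FVB/n remain unsettled. Once it passes, try collecting CD27⁺ cells irrespective of NK1.1.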